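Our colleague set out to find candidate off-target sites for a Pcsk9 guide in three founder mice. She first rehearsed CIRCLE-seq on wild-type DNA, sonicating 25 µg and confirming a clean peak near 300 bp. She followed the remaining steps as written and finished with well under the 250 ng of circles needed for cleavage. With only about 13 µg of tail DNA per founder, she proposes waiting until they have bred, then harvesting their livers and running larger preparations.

She should repeat the rehearsal with enzymatic fragmentation before planning any harvest. Her proposal accepts the poor yield as unavoidable, although the way DNA is fragmented can strongly affect it. The clean peak establishes length alone. It cannot show whether both ends of a fragment will accept adapters, and end damage from sonication is a plausible, though unproven, cause of her losses.

For the repeat, she should use wild-type tail DNA extracted like the founders' samples and held in EDTA-free buffer. After a brief time course to find the digestion giving 300 bp, she should process 3.5–4 µg with the later steps unchanged, including circularization at 5 ng/µL. Dividing circle mass by input gives her recovery.

One cleavage reaction and one control consume 500 ng of circles, so 13 µg is enough at about 4% recovery. That is a realistic hope with enzymes, but it rests on little evidence, which is why the repeat should precede any use of founder DNA. More tissue is justified only if 500 ng divided by her measured recovery exceeds what she holds.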